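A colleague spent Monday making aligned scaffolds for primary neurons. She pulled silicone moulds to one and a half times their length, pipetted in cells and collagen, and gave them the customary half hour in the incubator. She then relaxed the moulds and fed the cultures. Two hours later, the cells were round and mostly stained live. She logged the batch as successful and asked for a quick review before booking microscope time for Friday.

The batch should be remade. By the time she relaxed the moulds, the collagen was a continuous solid, and compressing it at that stage can leave few neurons alive three days later. Neither their round shape nor Monday's stain rules this out. She should expect little outgrowth on Friday, along with crumpled fibrils and a wrinkled surface.

The essential correction is to relax first and set second. Even her large stretch is compatible with survival when it is let go as fibrils begin to form, apparently because they can still move through liquid.

For the repeat, she should use 1 mm PDMS with wells roughly 0.35 mm deep. These need two hours in 2 mg/ml dopamine in 10 mM Tris at pH 8.5 for adhesion, followed by rinsing and drying. She should stretch them by 30–40%, which gives nearly all the available alignment, and add 2–4 million cells/ml in ice-cold, neutralized collagen at 2.5 mg/ml. After about five minutes on the bench, she should let the moulds recoil. The 30 minutes at 37 °C come next, and medium comes last.

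A rehearsal with labelled collagen will adapt that wait to her reagents and room. She wants the first time point at which short fibrils exist and release orients them well. Going much sooner leaves them random.

Success then needs two separate records. One is survival from day 3 onwards, by live/dead staining and metabolic assay, relative to gels that were never stretched. The other is the mean of cos(2θ) for fibrils and neurites at several depths, taking θ from the line perpendicular to the pull. A score of one is perfect, and zero shows no net alignment.

The warning rests on qualitative evidence from embryonic hippocampal neurons at this strain. How late one can safely release is unknown, so any longer wait needs its own survival check.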